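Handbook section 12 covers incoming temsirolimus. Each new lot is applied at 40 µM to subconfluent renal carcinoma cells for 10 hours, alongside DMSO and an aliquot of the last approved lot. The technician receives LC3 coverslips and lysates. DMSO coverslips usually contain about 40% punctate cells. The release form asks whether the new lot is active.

1. Read the approved lot first to establish the expected direction. With basal autophagy this high, active drug can accelerate autophagosome clearance and lower LC3, so demanding a rise could reject good material.
2. Set treated/DMSO limits from at least three independent reference runs, because no universal cutoff exists.
3. Include chloroquine with and without drug, since blocking lysosomes should prevent a fall caused by clearance.
4. If the reference lowers LC3, release lots that lower puncta and LC3-II within those limits, provided chloroquine prevents the fall and drug alone abolishes phospho-S6.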